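When does a weak signal really mean that little is there? Today's reading covered proteins tethered by a lipid, which are identified by their movement into detergent. Aggregates partly fail to move, probably having enclosed their lipid. Guanidine unfolds them, but must be removed before the enzyme used next will work.

I also read about an antibody that finds malaria parasites on fresh mosquito guts yet misses them on aldehyde-fixed ones, probably because fixation distorts its site. Both tests report the condition of a molecular feature along with its abundance.

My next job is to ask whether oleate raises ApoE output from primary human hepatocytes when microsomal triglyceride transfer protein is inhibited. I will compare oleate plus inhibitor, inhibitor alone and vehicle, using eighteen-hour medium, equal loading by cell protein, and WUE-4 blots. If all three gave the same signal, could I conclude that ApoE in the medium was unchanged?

I would be assuming that one site stays equally recognisable under every treatment. If it doesn't, more material with poorer binding can look like no change. My inhibitor corresponds to the fixative, although it acts through the cells, increasing ApoE sialylation. Flat signals could therefore conceal a rise over vehicle, and I don't know what oleate does to the sugars.

WUE-4 under-detects sialylated ApoE even on SDS gels, possibly because the modification lies within its epitope. Denaturation is thus no cure here, and SDS can inactivate the enzyme I need. I will first incubate aliquots from all three groups with neuraminidase or buffer alone, for an hour at 37°C, and then blot the pairs together. I can call the amounts similar only if the digested signals agree and longer digestion adds nothing.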